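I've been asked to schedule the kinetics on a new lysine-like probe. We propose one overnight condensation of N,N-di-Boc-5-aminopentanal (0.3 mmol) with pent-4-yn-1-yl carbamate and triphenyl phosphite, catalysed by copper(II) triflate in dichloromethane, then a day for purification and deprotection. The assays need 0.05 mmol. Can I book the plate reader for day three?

The whole timetable rests on an acid-removable cap surviving an acid-catalysed step. If a cap comes off early and the chain bites its own tail, there is little to carry forward, however promptly I work.

Perhaps that is why this aldehyde does so badly, with copper removing one Boc and the remainder cyclising. Either way, two Boc groups give 5% or less, so I'd have at most 0.015 mmol and a wasted booking.

I'll schedule 5-azidopentanal instead, which condenses in about 60–70% and tolerates the alkyne. Making it takes two days, in a small shielded batch, with inorganic azide washed out before oxidation and no distillation. Condensation takes 16 hours, with the same copper triflate and dichloromethane that triphenyl phosphite calls for. Polymer-supported triphenylphosphine in wet THF needs about 72 hours more. I'll allow two weeks, and confirm the booking after piloting the reduction.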